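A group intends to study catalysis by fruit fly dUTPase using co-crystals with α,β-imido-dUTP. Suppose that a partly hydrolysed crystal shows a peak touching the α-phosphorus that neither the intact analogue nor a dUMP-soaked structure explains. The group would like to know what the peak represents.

Question 1: Must it mean pentacovalent phosphorus?

No. In Mason-Pfizer monkey virus dUTPase with this analogue, soaked dUMP misses such a peak, yet dUMP from fully aged co-crystals fills it.

Question 2: What should the group prepare first?

It should age identically grown co-crystals until leaving-group omit density disappears, which takes the viral enzyme over 4 days.

Question 3: How should it use them?

The distinct pose is unconfirmed in flies, so it should check by superposition. If a product oxygen fills the peak and the partly reacted leaving group is weak, it should model substrate plus product.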